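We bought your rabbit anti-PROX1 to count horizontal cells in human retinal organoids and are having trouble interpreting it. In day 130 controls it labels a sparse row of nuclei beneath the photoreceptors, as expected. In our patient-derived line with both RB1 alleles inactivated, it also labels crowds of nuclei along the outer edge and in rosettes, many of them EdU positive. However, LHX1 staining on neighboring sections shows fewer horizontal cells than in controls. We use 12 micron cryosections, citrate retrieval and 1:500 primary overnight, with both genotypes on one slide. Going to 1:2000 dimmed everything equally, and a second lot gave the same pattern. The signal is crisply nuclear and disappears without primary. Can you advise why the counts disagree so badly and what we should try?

The antibody is most likely detecting real PROX1 in cells that aren't horizontal cells. In RB1-deficient organoids, proliferating cone precursors can express PROX1, so the count can rise even as true horizontal cells become scarcer. EdU-positive nuclei along the outer edge and in rosettes fit this, though retinal progenitors also express PROX1 and may contribute. Your LHX1 count is therefore probably closer to the truth. Further titration or another lot is unlikely to help.

Return to 1:500 and co-stain one section for PROX1, LHX1 and CRX, using different host species. This also tests whether LHX1 stays off in your cone precursors. On the next, combine PROX1 and EdU with RXRG or VSX2. CRX and RXRG in the extra nuclei would support cone precursor identity, while VSX2 with EdU would suggest progenitors. If they lack these markers, try ONECUT1 and TFAP2, since they could be abnormal horizontal or amacrine cells lacking LHX1.

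For counting, score PROX1-positive, LHX1-positive, CRX-negative nuclei in z-stacks, recording any with EdU separately. Report them per length of neuroepithelium or per whole section across several organoids, because mutant overgrowth distorts percentages of DAPI. LHX1 may miss some horizontal cells, so confirm any loss by counting ONECUT1-positive, CRX-negative nuclei. Keep CRX on that same section, because the cone precursors may express ONECUT1 and ONECUT2 as well.

Your controls don't fully exclude cross-reactivity with another nuclear protein. PROX1 RNA in situ hybridization or an antibody to a different epitope would test that. If the rosettes are negative by either method, please send us the images and both lot numbers.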